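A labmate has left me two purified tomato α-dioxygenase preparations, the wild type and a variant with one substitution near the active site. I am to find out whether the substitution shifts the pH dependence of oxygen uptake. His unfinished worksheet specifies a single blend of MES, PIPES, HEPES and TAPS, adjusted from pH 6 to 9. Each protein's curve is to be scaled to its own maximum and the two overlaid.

PIPES and HEPES catch my eye, because both can inhibit α-dioxygenases and both would be in every assay. Their effect may change with protonation, so scaling need not remove it. If the substitution alters buffer sensitivity, I could even mistake that for a shift in catalytic pH dependence. Phosphate and MOPS are doubtful substitutes, and MES and TAPS remain unvalidated.

I will give each protein three independent series at 0.1 M: sodium acetate at 6, Tris–HCl from 7 to 9, and glycine–NaOH from 9 to 10. My benchmark will be pH 7 Tris at 25 °C with 2 mM myristic acid and 1% Triton X-100. I must read the pH before and after each run, especially at 6 and 7, where buffering is weak.

The overlap at 9 will show whether changing buffer alone moves the rate. I cannot assume tomato behaves like the few known homologues, so I will also titrate his blend into the benchmark at constant pH and ionic strength. A concentration-dependent drop beyond replicate noise rules it out.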